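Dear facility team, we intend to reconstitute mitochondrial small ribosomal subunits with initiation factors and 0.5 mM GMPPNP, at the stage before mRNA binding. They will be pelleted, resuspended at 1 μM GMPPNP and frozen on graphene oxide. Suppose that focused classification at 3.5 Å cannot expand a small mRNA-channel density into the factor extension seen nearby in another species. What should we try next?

Dear colleagues, your protocol offers a concentrated small molecule to a site whose proper ligand is withheld. A molecule picked up that way may remain after dilution, and no amount of sorting will turn it into a domain.

With mRNA absent, the channel could hold GMPPNP, so further classification might waste weeks or encourage a false protein assignment. We can only suspect this, by extension from a provisional cytosolic ribosome assignment.

Please test the nucleotide before pursuing the extension, despite the pelleting and nominal 500-fold dilution. If the density is freestanding and matches a nucleotide elsewhere in size, fit GMPPNP and compare other additives by half-map validation. Then send us a sample with the analogue omitted or substituted, which should lose or change the feature if the assignment is right. Report a supported fit as a probable preparation artifact, stating the assembly concentration.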